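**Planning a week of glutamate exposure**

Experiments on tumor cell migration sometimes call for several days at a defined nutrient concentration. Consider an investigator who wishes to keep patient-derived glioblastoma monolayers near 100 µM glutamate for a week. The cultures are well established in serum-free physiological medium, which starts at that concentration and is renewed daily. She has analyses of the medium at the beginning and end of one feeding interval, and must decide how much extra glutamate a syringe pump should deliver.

The pump must replace glutamate as fast as the cells remove it while it is available. An end-of-day analysis is unlikely to reveal that speed. Like astrocytes, these cells express SLC1A2 and glutamine synthetase, and they can exhaust the medium's glutamate within about 3 hours. Daily renewal thus produces a short exposure and some 21 hours near zero. The apparent daily consumption equals the amount provided, and a pump set from it may deliver an eighth of what is needed, or less.

The setting should come from a pilot at the intended density and volume. Medium is sampled from cultures and cell-free wells at 0, 0.5, 1, 2, 3, 6 and 24 hours. After correction for cell-free changes, a line is fitted to the early, approximately linear decline alone. If its fall is s in µM per hour, the volume is V in mL, and cell protein is P in mg, three quantities follow.

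- Specific uptake is s × V ÷ P, in nmol per hour per mg.
- Depletion time is the starting concentration divided by s, and scales roughly with volume per cell.
- The initial pump setting is s × V, in nmol per hour.

A fit is acceptable when several points lie well above the detection limit and omitting the last leaves the slope nearly unchanged. Otherwise, the pilot requires earlier sampling or more medium. Each treatment needs its own early slope. Glutamine should be followed too, because the cells may convert some glutamate and secrete the product.

The 3-hour estimate is a planning assumption with limited support, and observations elsewhere are mixed. Low densities, large volumes and spheroids may give other timings, while serum-grown lines in conventional media can even release glutamate. The investigator should therefore rely on her pilot and recheck concentrations as the cultures grow.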